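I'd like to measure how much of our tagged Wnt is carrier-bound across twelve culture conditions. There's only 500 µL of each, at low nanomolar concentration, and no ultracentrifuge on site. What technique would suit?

I'd use analytical size-exclusion chromatography, detecting the Wnt through its tag. With GFP, an in-line fluorescence detector can usually handle low nanomolar samples, and twelve conditions take about a day. For a luciferase or epitope tag, collect fractions and read them by luminescence or ELISA.

1. Collect fresh medium into low-binding tubes and spin at about 16,000 g for 10 minutes. Save a little from before and after the spin to measure insoluble losses.
2. Equilibrate a Superdex 200 Increase 10/300 column in PBS, or use Superose 6 if you expect lipoproteins or large Wnt oligomers. Leave out detergent, which can strip Wnt from its carrier, and run some blank medium first to block sticky surfaces.
3. Inject 100 µL at 0.5 mL/min, leaving enough for a repeat and a binding check. For GFP, excite near 488 nm and read near 510 nm, or collect 0.25 to 0.5 mL fractions.
4. Run size standards and matched medium without tagged Wnt. Serum albumin carries fluorescent bilirubin and can give a convincing false peak.
5. Subtract the background and express each peak's area as a fraction of the total Wnt signal, excluding any cleaved tag. Check recovery against the input too, because uncarried Wnt tends to stick and its loss inflates the bound fraction.
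6. Identify the peaks by depleting the suspected carrier, such as afamin or ApoA-I, from a few samples and rerunning them. Size alone won't distinguish a carrier complex from a Wnt oligomer, and much of Wnt3a can be oligomeric even in serum.

If your conditions contain serum, match its lot and heat treatment across them. Inactivation at 56 °C can lower the afamin-bound share of Wnt3a, apparently by damaging the carrier.

If you already know the carrier and have a good antibody, immunodepletion alone is simpler and lets you process all twelve in parallel. Use about 100 µL each, confirm that the carrier is fully removed, and compare the remaining Wnt with a control IgG sample.

Fluorescence correlation spectroscopy is better if the complexes fall apart on the column, since it needs only about 20 to 50 µL and no dilution. It readily detects binding to lipoproteins or vesicles, but a small carrier such as afamin changes diffusion too little to quantify reliably.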